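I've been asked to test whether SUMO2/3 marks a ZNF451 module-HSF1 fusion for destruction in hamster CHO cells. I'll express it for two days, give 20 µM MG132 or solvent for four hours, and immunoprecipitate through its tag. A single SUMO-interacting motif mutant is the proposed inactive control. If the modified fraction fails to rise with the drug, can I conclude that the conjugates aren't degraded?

That reading assumes that I'm changing only removal, yet the treatment also expands the crowd sharing an ingredient needed for production. Anything that must compete harder can look feebler than it is. I remember a potassium channel subunit that works well alone in frog oocytes but barely registers beside a second one. The reason is unknown, so I can borrow only the pattern.

My crowd would be all the other proteins accumulating with SUMO2/3 attached. Slower modification of my fusion could cancel out real protection, and I'd wrongly call its conjugates stable.

MG132 can lower modification driven by this module on p53, probably by drawing down free SUMO2/3. Other labs' findings are inconsistent, so I must check my own system. I'll compare solvent, MG132, cycloheximide (30 µg/mL, started 30 minutes earlier) and both drugs, measuring SUMO2/3 per tag, total fusion and free SUMO2/3. Modification and free SUMO falling together, with total fusion steady, would suggest depletion. The control needs both motifs mutated, since one alone can leave it active. For the strongest signal, I'll leave MG132 out unless it demonstrably helps.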